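Nuclear isolation is supposed to deliver intact nuclei for sequencing. With frozen shrimp digestive gland, thawing in buffer does the releasing, and the usual detergent can leave little worth collecting, probably because it damages nuclei that are already bare.

Peptide fragmentation can disappoint similarly. A mass spectrometer's default collision energy can give weak signals from certain short peptides, probably by smashing the pieces you meant to detect, and halving it helps. In each case, overdoing the step resembles underdoing it.

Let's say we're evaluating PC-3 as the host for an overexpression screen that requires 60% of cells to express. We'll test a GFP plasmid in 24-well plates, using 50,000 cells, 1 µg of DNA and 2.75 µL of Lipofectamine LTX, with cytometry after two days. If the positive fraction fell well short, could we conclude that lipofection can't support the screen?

For detergent or collision energy, read plasmid; for surviving nuclei or fragments, read green cells. We would have tested only a forceful condition. Here the harm probably comes from cells sensing foreign DNA and restraining expression, and we might reject a workable method as too feeble.

In PC-3, a microgram is well beyond the best dose. A tenth of it elicits less interferon and can give about 70% positives, enough for our screen. So before ruling, titrate through 0.5, 0.25, 0.1 and 0.05 µg alongside the original. Leave the lipid at 2.75 µL, don't replace the missing DNA with empty vector, and judge the line at its best dose.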